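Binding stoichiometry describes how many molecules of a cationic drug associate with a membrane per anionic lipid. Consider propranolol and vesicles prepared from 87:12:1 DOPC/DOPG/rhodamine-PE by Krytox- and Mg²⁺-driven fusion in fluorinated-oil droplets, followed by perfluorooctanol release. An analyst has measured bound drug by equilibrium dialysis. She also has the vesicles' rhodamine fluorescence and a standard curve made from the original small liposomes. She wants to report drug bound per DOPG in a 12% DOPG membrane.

The denominator largely decides this result. Converting fluorescence to total lipid and multiplying by 0.12 assumes that all three lipids travel together. In fact, the droplet route preserves DOPG roughly three times as well as either the label or DOPC. That calculation would therefore overstate drug per DOPG about threefold. The membrane itself would also be close to 30% DOPG, with a more negative potential that attracts cations more strongly.

The analyst should quantify the released lipids directly by LC-MS, using internal standards and calibration curves. She can then divide bound drug by measured DOPG and report the actual composition alongside it.

A value for a 12% membrane requires new vesicles. For each lipid, she takes the final-to-initial signal ratio and normalizes it to DOPG's, obtaining rᵢ. Target fractions tᵢ then give the recipe xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). A threefold preference implies starting near 4.3% DOPG. Evidence for that factor is limited, and it may vary with composition, so she should bracket the recipe and analyze the products before repeating the dialysis.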